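How much does a disabling mutation really disable? An overexpressed β2 adrenergic receptor with a supposedly uncoupling mutation still gives a substantial calcium response. Little of it reaches the cell surface, but abundant expression and amplified signalling probably make that little go far.

I also read about GDF15, a secreted protein that matures by being cut. With its usual cutting site mutated, Caco-2 cells still release a mature-sized product, possibly by cutting nearby. Both small changes earn labels that promise more than they deliver.

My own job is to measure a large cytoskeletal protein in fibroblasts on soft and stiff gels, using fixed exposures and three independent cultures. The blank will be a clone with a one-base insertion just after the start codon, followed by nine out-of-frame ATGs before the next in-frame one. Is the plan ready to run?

My insertion, like the GDF15 mutation, blocks only the usual route, and a sensitive antibody could reveal a remainder much as the calcium response does. Subtracting that remainder would lower every value and exaggerate the fold difference between gels.

So it isn't ready. Such clones can keep up to about a tenth of normal protein, probably by starting downstream, despite intervening ATGs. I need an independent gene deletion, with its locus checked and transcript absent. I will stain it alongside the clone and wild type, and calculate (mutant − null)/(wild type − null) from unsaturated means. The clone becomes my blank only if it matches the null across replicates.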